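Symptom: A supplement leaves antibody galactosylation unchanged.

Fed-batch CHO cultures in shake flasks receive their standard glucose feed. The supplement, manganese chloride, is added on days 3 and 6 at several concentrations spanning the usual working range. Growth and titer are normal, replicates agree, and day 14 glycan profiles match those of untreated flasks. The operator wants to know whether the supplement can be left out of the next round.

The usual first move is to verify the stock and the assay, then set the supplement aside. That is the right course here.

A negative result deserves more suspicion when the additive is a sugar precursor, such as galactose or L-fucose. These can seem inert on top of a full glucose feed and still work when substituted for a substantial fraction of it. That benefit varies between laboratories and could reflect ratio, dose or timing, so check a sugar by giving the same dose and schedule with and without the glucose reduction.

Manganese, however, is a cofactor for galactosyltransferase. It acts at trace levels and supplies no sugar, so boluses test it fairly. Leave the glucose feed as it is.

1. Confirm the stock concentration and the volumes added.
2. Check that the assay distinguishes reference samples with different galactosylation.
3. Look up the manganese content of the medium, which may already be sufficient.

If you find no error, record no effect over this range in this line and medium, and omit the supplement.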